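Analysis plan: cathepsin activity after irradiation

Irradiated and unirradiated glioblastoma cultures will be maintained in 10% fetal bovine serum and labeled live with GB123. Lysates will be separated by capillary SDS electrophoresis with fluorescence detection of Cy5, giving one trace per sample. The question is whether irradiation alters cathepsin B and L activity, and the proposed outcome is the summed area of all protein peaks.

Summing all peaks risks crediting cathepsins with unrelated fluorescence. On slab gels, glioblastoma cells grown in serum give a strong band near 66 kDa, apparently serum albumin, with both GB123 and its warhead-free counterpart GB125. That observation comes from gels, so we will check our capillary traces directly by running GB125-labeled samples from both groups.

Peaks that are strong with both compounds will be classed as background. Cathepsin peaks will be identified by their smaller size and their loss after cathepsin inhibitor pretreatment. The outcomes will be the cathepsin B and cathepsin L peak areas, each integrated separately.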